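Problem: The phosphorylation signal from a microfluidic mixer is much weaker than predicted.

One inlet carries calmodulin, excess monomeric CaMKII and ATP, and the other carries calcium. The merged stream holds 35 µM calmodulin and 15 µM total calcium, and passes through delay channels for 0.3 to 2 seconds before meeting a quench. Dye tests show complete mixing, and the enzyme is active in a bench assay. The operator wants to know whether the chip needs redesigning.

Recalculate the prediction with time-dependent calcium binding at each calmodulin lobe before changing the chip. If it took fully loaded calmodulin (CaM4) from an equilibrium equation, it may be a hundredfold or more too high. Calcium is scarce, the N-lobe loses it quickly, and the C-lobe fills slowly. Allowing only CaM4 to bind kinase errs downward, but only severalfold.

1. Write mass-action equations for the nine combinations of zero, one or two ions per lobe, both free and kinase-bound.
2. Conserve calcium in the merged stream, and keep each binding cycle thermodynamically consistent.
3. Let calmodulin-bound subunits pair and phosphorylate at about 1 per second with CaM4, or 10 to 20 times slower with one full lobe.
4. Integrate to each channel's residence time.
5. Plot free calcium and all states. Total CaM4 above 3.75 µM, a quarter of the calcium, signals an error.

These error sizes come from well-mixed monomer models and lack experimental validation. Compare the revised curve with several delay channels before blaming the hardware.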